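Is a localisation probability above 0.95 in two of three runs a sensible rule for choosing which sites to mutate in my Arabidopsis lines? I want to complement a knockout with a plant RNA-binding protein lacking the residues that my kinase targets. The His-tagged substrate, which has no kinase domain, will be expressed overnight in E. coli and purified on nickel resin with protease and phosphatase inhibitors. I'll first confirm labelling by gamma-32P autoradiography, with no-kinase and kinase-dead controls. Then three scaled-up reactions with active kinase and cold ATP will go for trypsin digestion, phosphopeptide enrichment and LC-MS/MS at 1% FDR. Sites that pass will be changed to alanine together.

A localisation probability above 0.95 says that a phosphate is probably on one residue rather than its neighbour, and recurrence in two of three runs says that the observation is repeatable. Both are reasonable demands, and the 1% FDR limits false peptide identifications. None of these says which enzyme put the phosphate there.

The autoradiograph appears to settle that, but it measures something different from the mass spectrometer. Film records only phosphate transferred from labelled ATP during the reaction. The spectrometer records all phosphate on the protein, including any acquired in the bacterium. Blank no-kinase and kinase-dead lanes therefore argue against a contaminating activity in the tube while remaining blind to earlier modification.

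Autophosphorylation is not a serious candidate, because the substrate has no kinase domain, and peptides from the added kinase can be excluded by sequence. However, E. coli has serine, threonine and tyrosine kinase activities of its own. Their action on a foreign protein is usually slight, but overnight expression gives them time, phosphatase inhibitors preserve the product, and enrichment can make a rare phosphopeptide readily detectable. Such a site could localise perfectly in all three runs, particularly if they share one substrate preparation.

This is only a risk, but its cost is high. All passing sites will be mutated together, so an irrelevant alanine could impair RNA binding or folding, and the resulting failure to complement would be attributed to the kinase after months of plant work. A few additional samples are cheap by comparison.

Keep the threshold, but add a matched kinase-dead reaction to each of the three mass spectrometry runs, using the same substrate batch, cold ATP, digestion and enrichment. Compare phosphopeptide intensities directly, since a peptide can be present without being selected for identification. Mutate the sites that pass the localisation rule and are either absent from the control or reproducibly several-fold higher with active kinase, and leave unchanged those found at similar levels in both.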